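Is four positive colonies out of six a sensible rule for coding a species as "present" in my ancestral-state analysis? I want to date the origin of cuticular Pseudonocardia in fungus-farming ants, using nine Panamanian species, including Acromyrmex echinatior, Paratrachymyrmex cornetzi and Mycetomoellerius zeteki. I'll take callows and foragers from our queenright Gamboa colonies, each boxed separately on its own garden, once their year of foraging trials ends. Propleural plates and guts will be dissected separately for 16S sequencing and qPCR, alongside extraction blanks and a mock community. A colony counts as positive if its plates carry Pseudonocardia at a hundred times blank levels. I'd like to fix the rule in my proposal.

A positive score records abundant Pseudonocardia DNA on the propleural plates of ants whose colony has spent a year in foraging trials. The ancestral-state analysis will treat that score as an inherited association of the species in nature. Between the two lie three steps: the DNA must come from the cuticle, the colonies must give a consistent answer, and their state after captivity must match their state in the field.

The first step is well supported. Blanks and the hundredfold margin make reagent contamination an unlikely explanation, the mock community tests the sequencing workflow, and separate dissection distinguishes plates from guts. Sampling callows and foragers allows for changes in bacterial cover with age. The four-of-six rule addresses the second step by preventing one odd colony from deciding a species.

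The third step is only assumed. A year of laboratory diet, humidity and altered pathogen exposure could shrink a natural population or let an incidental one flourish. Keeping several species in one facility also creates a risk of transfer from heavily coated ants such as Acromyrmex, through forceps, handlers or any shared arenas. Separate boxes and gardens reduce that risk, but do not show what each colony carried on arrival. Bacteria acquired in captivity would really be on the plates and could easily clear the blank threshold. Because the colonies share their surroundings, even six of six could reflect a single laboratory event.

No adjustment of the cutoff removes this ambiguity, and short 16S reads are unlikely to distinguish a transferred strain from a related native one. With only nine species, one miscoded tip near a deep branch could move the inferred origin substantially.

The proposal should therefore apply the rule to six freshly collected field colonies per species, with workers preserved at collection using clean tools. Preserved samples from the original collection would serve equally well. Code four or more positives as present, none as absent, and one to three as uncertain, and leave the year-end samples out of the reconstruction.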